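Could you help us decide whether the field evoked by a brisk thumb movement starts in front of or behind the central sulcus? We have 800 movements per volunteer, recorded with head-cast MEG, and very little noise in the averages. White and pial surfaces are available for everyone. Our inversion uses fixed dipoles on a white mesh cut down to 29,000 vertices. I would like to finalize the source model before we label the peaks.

The usual refinement is to restore full-resolution white normals, but that turns dipoles about 10°, beneath MEG's roughly 15° resolution. Use white-to-pial links, which turn them about 25° and could move a peak across your sulcus.

Retain matching vertices on both surfaces. At each white point w, aim the dipole at its pial partner p using (p − w)/‖p − w‖, then regenerate the lead fields. Validation is sparse, so confirm that free energy beats your current model by more than 3 before assigning a bank, and flag labels that change.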